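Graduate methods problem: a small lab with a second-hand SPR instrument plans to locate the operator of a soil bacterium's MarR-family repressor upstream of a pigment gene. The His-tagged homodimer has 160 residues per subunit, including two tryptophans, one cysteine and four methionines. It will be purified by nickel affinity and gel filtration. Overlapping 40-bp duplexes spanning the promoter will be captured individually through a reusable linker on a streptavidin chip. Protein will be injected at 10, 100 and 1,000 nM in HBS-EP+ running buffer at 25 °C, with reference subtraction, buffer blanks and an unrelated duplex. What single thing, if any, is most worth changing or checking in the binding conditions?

SPR will tell me how much mass accumulates near the surface. A positive response could be operator binding, general affinity for DNA, or sticking to the chip or linker. Reference subtraction and the unrelated duplex cover those, and the concentration series should separate a preferred site from the indiscriminate binding I might see at 1,000 nM. Sensitivity is unlikely to limit me even on an old instrument, since a dimer of roughly 37 kDa outweighs a 25 kDa duplex. A typical MarR site should fit within one fragment, given adequate overlap.

A flat trace is harder to read. It could mean that the fragment has no operator, or that the protein is in its DNA-releasing state, and every one of my controls would look the same in both cases. So what might switch this repressor off? A co-purified effector is possible, but two columns and dilution should remove most of a reversibly bound ligand. EDTA could strip a required metal, but metal dependence is a minority feature in this family and nothing here points to it. The tryptophans and methionines are unremarkable.

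The single cysteine is more suggestive. Several MarR-family regulators sense oxidants through one cysteine per subunit, and oxidation or an intersubunit disulfide can abolish DNA binding. HBS-EP+ contains no reductant, and the protein will have spent hours in air, including on a nickel column. EDTA slows further metal-catalysed oxidation but cannot reverse what has happened. Gel filtration would not warn me, because a disulfide within the dimer leaves its mass essentially unchanged. I am only guessing that this cysteine is regulatory, but keeping it reduced is cheap, mimics the cytoplasm, and will not harm the DNA or streptavidin.

The risk most worth removing is a false negative from oxidized repressor. I would keep the protein reduced from purification onward and add fresh 1 mM DTT to both the samples and the running buffer, matched to avoid a refractive-index step, then run the scan as planned.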